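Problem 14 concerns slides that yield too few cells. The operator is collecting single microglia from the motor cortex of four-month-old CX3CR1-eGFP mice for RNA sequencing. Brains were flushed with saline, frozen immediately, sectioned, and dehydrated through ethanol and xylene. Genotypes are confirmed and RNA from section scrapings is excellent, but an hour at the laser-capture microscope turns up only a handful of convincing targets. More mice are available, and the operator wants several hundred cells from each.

The likely cause is plain freezing, which usually leaves soluble eGFP faint. Resist switching to paraformaldehyde, since even moderate fixation reduces the amount and quality of RNA. Prepare new, unfixed brains with sucrose instead. Bright cells then stay identifiable through the solvents, and an RNA integrity number (RIN) above 8 is attainable. This remedy does not extend to the brains already frozen.

1. Perfuse 20 ml of phosphate-buffered saline (PBS) and then 20 ml of 20% sucrose in PBS. Leave the brain in refrigerated 30% sucrose in PBS overnight. This is the decisive change.
2. Freeze in −40 °C isopentane, and hold at −80 °C for one day to six months.
3. Section at 8 µm and −25 °C onto glass. Store slides at −80 °C and use them within two days.
4. Transfer slides directly into 70% ethanol for one minute. Continue through 95%, 100% and 100% ethanol, one minute apiece, and two xylene baths, five minutes apiece.
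5. Apply vacuum for an hour or longer. Finish capturing within three hours of removal, with humidity controlled.
6. Locate cells at 20× and use an infrared spot near 7.5 µm, retuning power and pulses on every slide. Lyse the cells after each session and freeze the lysate.
7. Combine about 400 cells per sample for column extraction and ultra-low-input poly(A) libraries. No crosslink reversal is needed.

Support for this procedure comes from a single laboratory, so test one slide first. Inspect it when fully dry, and measure RIN on the tissue remaining after capture. Turn to fixation or rapid immunolabelling only if that test fails.

After sequencing, normalize to housekeeping genes and compare with whole tissue. Expect microglial markers to rise about tenfold, neuronal, astrocyte and oligodendrocyte markers to fall, and immediate early genes to stay low. Examine macrophage and monocyte markers too. Since adjacent processes are also lifted, confirm important genes by in situ hybridization.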